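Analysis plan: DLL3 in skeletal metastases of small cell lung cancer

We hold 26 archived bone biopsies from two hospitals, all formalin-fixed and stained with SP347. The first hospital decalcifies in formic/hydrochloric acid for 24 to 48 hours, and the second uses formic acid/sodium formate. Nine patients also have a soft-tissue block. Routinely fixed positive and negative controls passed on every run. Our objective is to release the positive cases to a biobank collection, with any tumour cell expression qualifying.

Release rule. Biopsies with membranous-only staining after prolonged formic/hydrochloric acid will be reported as "indeterminate, possible decalcification artefact" and withheld, even if every tumour cell stains. This treatment can create membranous SP347 signal in negative cells as well as weaken true signal. Accepting any expression therefore offers no protection against error. Nor will these cases be labelled negative, since genuine staining may have been lost.

Processing review. We will confirm the reagent and hours of exposure for each block before reading it.

Reading. Two pathologists will record cytoplasmic and membranous staining separately on fresh sections. Granular cytoplasmic staining, with or without membranous staining, will qualify for release. Each reader will calculate an H-score from 0 to 300 as 1 × percent weak + 2 × percent moderate + 3 × percent strong cells. No score will override the release rule.

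Resolution. For withheld cases, we will stain undecalcified tumour or tumour decalcified by a validated gentle process, preferring the same lesion. Results from soft-tissue blocks taken elsewhere will be labelled by site. We will not attempt resolution by restaining the bone block, as the damage is already done.

Process validation. Our run controls bypassed decalcification and cannot reveal its effects. Each hospital will therefore process replicate negative, low-expressing and higher-expressing cell pellets for its actual exposure times. Matched pellets will receive only 24 hours in neutral buffered formalin. A process will pass only if negatives remain negative, low expressers stay detectable, localisation is preserved and score shifts are comparable to replicate and reader variation. The formate process is expected to be gentler but must meet the same criteria.

Reporting. We will give positive, negative and indeterminate counts by hospital, noting that strong acid may have masked expression in unstained biopsies. The artefact is supported only by limited cell-line evidence, so we will apply no numerical correction.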